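Editing out a start codon is meant to rid a cell of one protein. Sometimes a little persists, probably translated from further downstream, and sensitive antibodies detect it even when mass spectrometry does not.

Keeping a light-activated RNA editor dark is meant to stop it, yet its overexpressed, hyperactive enzyme still edits without being recruited. Each intervention removes the efficient route and leaves a lesser one.

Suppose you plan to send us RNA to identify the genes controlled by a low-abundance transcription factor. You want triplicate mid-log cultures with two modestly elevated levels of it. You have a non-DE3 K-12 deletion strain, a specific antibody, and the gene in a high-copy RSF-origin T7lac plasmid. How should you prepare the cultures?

Your plasmid also lacks its efficient route, and lesser ones add up when copies are many. T7 polymerase corresponds to the lost start codon, with host polymerase probably providing the alternative. If you assume no output, you may reclone unnecessarily, or submit a baseline sample that already contains the factor.

In your case the residue can be put to work. High-copy T7lac plasmids can give above-native expression without T7 polymerase, and IPTG can adjust it. Because the evidence is slim, we ask for a pilot before any recloning. Grow your existing construct at 0, 3, 5, 10, 15, 100 and 1000 µM IPTG to OD600 0.6. Immunoblot with wild type, normalize to total protein, and choose two doses giving distinct, modest levels. Submit empty-vector cultures at both doses as your baselines.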